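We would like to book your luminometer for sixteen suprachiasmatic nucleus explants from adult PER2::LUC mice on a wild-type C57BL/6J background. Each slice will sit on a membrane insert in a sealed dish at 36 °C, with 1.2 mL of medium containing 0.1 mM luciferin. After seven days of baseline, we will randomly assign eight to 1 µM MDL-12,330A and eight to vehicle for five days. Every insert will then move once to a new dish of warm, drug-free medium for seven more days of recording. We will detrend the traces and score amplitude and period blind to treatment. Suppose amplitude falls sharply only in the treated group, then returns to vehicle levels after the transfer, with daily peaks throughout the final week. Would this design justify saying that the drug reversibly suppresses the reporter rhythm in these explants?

Explant rhythms normally lose amplitude over days in a sealed dish, as cells drift apart in phase and the medium ages. A decline during the second week would therefore mean little alone. Here the vehicle slices age for the same time, assignment is random, and each slice has its own baseline, so a sharp fall confined to the eight treated explants can be attributed to the drug. Five days provides enough cycles to see a large amplitude change, although period estimates will be poor if the traces become nearly flat.

The transfer needs more thought, since fresh medium and handling can themselves boost luminescence and resynchronize cells. Both groups receive that stimulus, however, and recovery is judged against vehicle slices after their own transfer. Dead or lastingly damaged tissue would not be expected to match them, and a transient response to handling would not give daily peaks for a week. Adult wild-type suprachiasmatic tissue sustains its own rhythm, so those peaks are good evidence of a functioning oscillator. The transfer might hasten recovery, but the claim does not depend on its speed.

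A single move could also carry some drug across in the membrane and tissue. That would hinder recovery, and so could complicate a failure to recover, but it cannot explain the return supposed here. Additional washes would add disturbance without strengthening this result.

Lower amplitude could reflect weaker oscillations in each cell, loss of synchrony among cells, or reduced light production by the reporter. Whole-slice luminometry cannot fully separate these, and one compound at one concentration would not establish that adenylyl cyclase inhibition was responsible. Those limits would matter for a claim about the clock's mechanism. The proposed statement concerns only the reporter rhythm in these explants, which is what the instrument measures.

The design is sound as it stands, and the recording should proceed. Given the described outcome, the conclusion that the drug reversibly suppresses the reporter rhythm would be justified with high confidence.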